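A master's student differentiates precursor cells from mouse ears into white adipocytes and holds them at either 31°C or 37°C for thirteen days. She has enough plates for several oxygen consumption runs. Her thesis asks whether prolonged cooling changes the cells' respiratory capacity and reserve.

**1. Why is the customary single run at 37°C inadequate?**

It can obscure the cooled cells' higher FCCP maximum. Matching peaks there establish neither unchanged capacity nor reserve lost through adaptation.

**2. Which finding should survive either assay temperature?**

Basal respiration should be roughly 2.5-fold higher in the adapted cells, so seeing that increase does not validate the comparison of maxima.

**3. What should she do?**

She should measure both groups side by side at 31°C and 37°C, then compare background-corrected, DNA-normalized maxima within each temperature. A lead at 31°C that fades at 37°C points to hidden capacity.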